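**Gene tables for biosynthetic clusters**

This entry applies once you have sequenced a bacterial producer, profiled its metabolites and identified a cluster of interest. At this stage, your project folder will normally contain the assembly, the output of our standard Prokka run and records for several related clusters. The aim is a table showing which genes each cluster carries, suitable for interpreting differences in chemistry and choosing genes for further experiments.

A table made hastily from the Prokka files can list a conserved gene as missing. Prokka's defaults exclude coding sequences overlapping predicted RNAs, even weak antisense tRNAs, and antiSMASH does not refill those gaps.

1. **Start from the unannotated assembly.** This matters most, because it bypasses the exclusion. Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir results assembly.fasta`.
2. **Repeat with the relatives' DNA.** Deposited annotations can have the same defect, although their curated names are worth keeping.
3. **Match genes by protein similarity and order.** Add locus tags by coordinates and strand, so that disagreements become visible.
4. **Challenge every absence with tblastn.** This search is independent of annotation. If the expected interval holds only a tRNA, check Prokka's log for an excluded gene.
5. **Assess conflicts.** A complete, conserved reading frame supports the gene. An antisense tRNA inside it is suspect if it has mismatched stems and better counterparts elsewhere.
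6. **Record a verdict.** Use present, present with an annotation conflict, disrupted, absent, or unresolved. The last prevents sequence that ends early from being mistaken for gene loss.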